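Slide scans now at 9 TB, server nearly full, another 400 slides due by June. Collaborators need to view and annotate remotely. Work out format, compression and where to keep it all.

I'd keep the slides as tiled, pyramidal images on expanded institutional storage, serve them through OMERO for browser viewing and annotation, and hold a second copy of the originals in an off-site archive.

Size it from your recent scans. At 2 to 5 GB each, 400 brightfield slides add only 0.8 to 2 TB, whereas fluorescence or z-stacks at 20 GB each add 8 TB. Asking for 25 TB of working space plus separate backup should cover either case, unless you need viewing copies of everything.

Check the present compression before converting. Files such as SVS and NDPI are usually already JPEG-compressed pyramids, so serve those as they are, because recompressing loses quality and lossless conversion makes them larger. Convert uncompressed or awkward formats to pyramidal OME-TIFF with 512 pixel tiles, using bioformats2raw followed by raw2ometiff. Use lossless compression for fluorescence and intensity measurements, expecting roughly a twofold saving. For brightfield viewing copies, JPEG at quality 85 to 90 is often around ten times smaller than uncompressed data. Try ten slides first, checking pixel size, colour and your usual measurements.

Ask IT to host OMERO with HTTPS and individual logins, and use in-place import so that it doesn't duplicate every file. Collaborators can annotate in OMERO.iviewer or connect through QuPath. Back up the database nightly, since the annotations live there. If nobody can maintain a server, pay for a hosted slide service. OME-Zarr on object storage is better if the main need is cloud computation, but allow roughly US$20 to 25 per TB per month, plus download charges.

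This week, free up space by moving finished projects to institutional tape or a cold cloud tier, which costs about US$1 to 4 per TB per month, with extra fees and sometimes delays for retrieval. Keep two copies, verify checksums and test a restore before deleting anything locally. For the new slides, crop scan areas tightly and use 20× where it resolves enough, as that makes files about a quarter the size of 40×.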